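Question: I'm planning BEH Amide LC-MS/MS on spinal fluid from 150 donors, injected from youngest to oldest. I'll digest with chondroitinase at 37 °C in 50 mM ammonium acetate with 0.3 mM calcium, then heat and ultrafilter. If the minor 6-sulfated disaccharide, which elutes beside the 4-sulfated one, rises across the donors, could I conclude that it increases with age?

Best answer: Your donors and your column get older together. Whenever leftovers from sample preparation wear on equipment, the resulting drift can pass for a trend in whatever determined the run order.

Your leftover is calcium, which neither heating nor ultrafiltration removes. It probably explains the rapid loss of BEH Amide resolution reported with such digests, though that report comes from a single laboratory. The large peak could spread into the small one and mimic an age effect, so the rise alone wouldn't establish one.

Randomise the order, and protect the column by adding EDTA to 2.5 mM after digestion, just before you heat. That takes 5.3 µL of 50 mM stock per 100 µL. Intersperse a pooled control, and believe the trend only if that control's value and isomer separation stay constant.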